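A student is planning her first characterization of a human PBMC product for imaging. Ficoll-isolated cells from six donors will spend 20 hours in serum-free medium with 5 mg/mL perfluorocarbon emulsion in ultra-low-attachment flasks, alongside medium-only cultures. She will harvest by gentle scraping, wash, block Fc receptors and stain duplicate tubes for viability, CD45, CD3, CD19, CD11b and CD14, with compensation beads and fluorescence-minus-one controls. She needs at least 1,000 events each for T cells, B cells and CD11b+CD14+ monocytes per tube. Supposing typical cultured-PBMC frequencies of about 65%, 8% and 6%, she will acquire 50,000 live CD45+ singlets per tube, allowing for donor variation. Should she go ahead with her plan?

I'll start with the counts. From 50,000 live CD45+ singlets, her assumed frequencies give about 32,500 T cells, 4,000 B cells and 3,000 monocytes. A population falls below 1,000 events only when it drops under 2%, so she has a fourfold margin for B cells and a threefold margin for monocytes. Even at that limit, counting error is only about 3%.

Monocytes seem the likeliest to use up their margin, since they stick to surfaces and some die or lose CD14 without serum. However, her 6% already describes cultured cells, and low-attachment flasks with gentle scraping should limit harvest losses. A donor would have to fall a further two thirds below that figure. That should be uncommon in medium alone, but does the 6% describe cells cultured with the emulsion? Monocytes are the main phagocytes in PBMC, and they will have 20 hours to load themselves with droplets at 5 mg/mL. Heavy uptake could increase their adhesion despite the flasks, or internalize CD14. Either would remove them from the CD11b+CD14+ gate while largely sparing lymphocytes, so the sample could look healthy and still reach 50,000 events easily.

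Such a loss would come on top of the donor variation her margin was meant to cover. I can't predict its size, but a donor starting at 4% would miss the target after little more than a halving. If labelling brought the frequency to 0.5%, she would have 250 monocytes and would need 200,000 events. That is too much to leave untested in a product she has never characterized.

I would have her first compare labelled and medium-only cultures from a few donors, specifically to measure how many monocytes labelling costs. She should then treat 50,000 as a minimum and keep acquiring until she has 1,000 monocytes, staining enough cells for roughly 300,000 live events per labelled tube unless the pilot indicates otherwise.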